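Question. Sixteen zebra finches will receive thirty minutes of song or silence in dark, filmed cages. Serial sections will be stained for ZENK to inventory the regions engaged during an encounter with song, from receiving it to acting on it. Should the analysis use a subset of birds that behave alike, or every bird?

Model answer. The groups may differ in activity as well as in what they hear. That misleads when a readout responds to two influences and is credited to only one. Playback can set half or more of zebra finches hopping, even in darkness, and hopping induces ZENK around the song nuclei. A map of hearing alone would therefore need birds selected for measured stillness, with extras to cover exclusions.

This inventory, however, includes acting on song. Expression caused by provoked hopping belongs in it, and a uniform subset would discard part of the answer. Analyse every bird, compare playback with silence as usual, and describe the result as the whole response to song, behaviour included.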